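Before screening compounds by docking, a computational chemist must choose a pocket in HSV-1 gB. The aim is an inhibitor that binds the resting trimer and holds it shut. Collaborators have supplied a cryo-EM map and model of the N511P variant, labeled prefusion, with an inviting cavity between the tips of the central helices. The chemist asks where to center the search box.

The cavity reflects the particles, and the particles reflect the construct. Both closed and postfusion gB require straight central helices, so a helix-breaking proline favors the kinked, primed state between them. Because priming splays the helices, this cavity may vanish on closure.

Request full-length wild-type gB extracted in DDM/CHS at pH 8, which should be about four-fifths closed. Subclassify in three dimensions, model the sealed, straight-helix class, and place the box on a pocket found there. Proline-free S392C/A527C provides uniformly closed protein for binding assays, but distorts the 392 loop.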